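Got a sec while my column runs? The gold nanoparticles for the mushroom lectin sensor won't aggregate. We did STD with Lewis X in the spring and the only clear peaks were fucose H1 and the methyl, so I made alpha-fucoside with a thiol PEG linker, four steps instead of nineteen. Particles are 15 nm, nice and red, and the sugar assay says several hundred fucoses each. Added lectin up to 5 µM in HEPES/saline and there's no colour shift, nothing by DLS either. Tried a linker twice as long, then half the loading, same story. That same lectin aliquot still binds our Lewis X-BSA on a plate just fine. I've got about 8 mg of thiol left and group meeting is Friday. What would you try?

I suspect fucose alone isn't enough. STD shows the closest protons and can miss hydroxyl contacts, so the galactose and GlcNAc can look silent yet be needed for binding. Your linker and loading changes make presentation less likely.

Before making anything, compete your Lewis X-BSA plate assay with methyl alpha-fucoside (0.1 to 100 mM), free Lewis X and your particles. If you have it, include the isomer Lewis A to see whether linkage matters too.

- If Lewis X inhibits well but fucoside and particles don't, buy it with an amine linker and add the thiol.
- If the particles inhibit, they bind without bridging. Check the lectin's oligomeric state, or cluster biotinylated lectin on streptavidin.
- If fucoside inhibits well but particles don't, test their accessibility with Aleuria aurantia lectin, which should aggregate them.

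Save your thiol. For Friday, try adsorbing Lewis X-BSA onto citrate gold, with BSA-only particles as the control.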